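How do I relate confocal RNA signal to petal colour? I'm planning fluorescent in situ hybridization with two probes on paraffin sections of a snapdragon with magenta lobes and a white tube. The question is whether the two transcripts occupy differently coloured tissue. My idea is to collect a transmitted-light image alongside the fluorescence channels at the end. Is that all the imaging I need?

Add an earlier session on an ordinary bright-field microscope with a colour camera, before you remove the paraffin. By the time you reach the confocal, there may be no magenta left for transmitted light to reveal.

People tend to skip this because anthocyanin is water-soluble, and they assume that fixation and dehydration have already stripped it out. In snapdragon flowers prepared for in situs, however, pigmented regions can remain recognizable in the wax and then lose their colour over dewaxing and the treatments that follow. There isn't much evidence behind that observation, but looking is cheap and you can't go back later.

Choose sections spanning the junction of lobe and tube. Photograph whatever colour you see, and write down the slide number and the section's place in the ribbon. After hybridization, return to that section and compare the images. Read the colour as a regional guide, since tissue that looks white in paraffin may have lost a faint tint. Keep your confocal plan, and put the colour pictures ahead of it.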